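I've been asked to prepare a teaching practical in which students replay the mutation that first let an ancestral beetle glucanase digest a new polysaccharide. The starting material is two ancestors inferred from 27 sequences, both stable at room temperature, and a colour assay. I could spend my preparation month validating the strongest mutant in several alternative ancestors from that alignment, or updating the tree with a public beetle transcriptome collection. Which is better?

The obvious worry is enzymes dying on a classroom bench, but these are stable there.

What bothers me is that the first option checks an inference with more products of that inference. Such checks share its blind spots and tend to agree regardless. I remember that conventional optical scans of the eye can show a false gap from every viewing plane, because each view misses the light whose polarization collagen has altered.

My alternative ancestors would all be missing the same beetles. If the sampled lineages gained a potent residue separately, each reconstruction could push it back onto my branch. Every tube would change colour, and I'd be teaching an event that never happened there.

I'll update the tree, since "replay" claims a date and a working mutant proves only sufficiency. I'll add early-branching members of each lineage and close outgroups, re-infer both ancestors, count each candidate's origins, and test the revised candidates in the new older ancestor. If placement stays unsettled, the worksheet will say that this mutation can produce the shift, and that its timing depends on current sampling.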